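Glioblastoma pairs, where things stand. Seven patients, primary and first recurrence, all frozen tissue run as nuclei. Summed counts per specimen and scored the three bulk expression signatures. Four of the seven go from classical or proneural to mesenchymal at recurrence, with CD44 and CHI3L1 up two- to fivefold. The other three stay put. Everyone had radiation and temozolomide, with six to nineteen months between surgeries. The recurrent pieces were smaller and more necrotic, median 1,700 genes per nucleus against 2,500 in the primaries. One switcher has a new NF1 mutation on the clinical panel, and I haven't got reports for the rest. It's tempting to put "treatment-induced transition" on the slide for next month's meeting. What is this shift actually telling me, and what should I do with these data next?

So far, it shows that four recurrent specimens are more mesenchymal overall. My first suspect is more macrophages and reactive astrocytes, followed by sampling of hypoxic, perinecrotic tumor, then a lasting shift in malignant cells. Without untreated comparators, you can't attribute it to therapy.

Identify malignant nuclei by inferred copy number (chromosome 7 gain, 10 loss), downsample to comparable depth, and rescore malignant-only pseudobulks within each pair. Make these your primary calls, since pooling all nuclei doesn't reliably recreate bulk tissue. This may not suit every tumor type, and the mesenchymal signature is partly immune, so check against matched bulk RNA where possible. If the shift disappears, composition is the likely explanation. If it persists, score Neftel states and hypoxia, and compare necrosis on adjacent sections, including the three stable pairs.

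Request the remaining panel reports, since NF1 loss is associated with both mesenchymal expression and macrophage infiltration. For now, title the slide "Mesenchymal shift at recurrence in four of seven pairs."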